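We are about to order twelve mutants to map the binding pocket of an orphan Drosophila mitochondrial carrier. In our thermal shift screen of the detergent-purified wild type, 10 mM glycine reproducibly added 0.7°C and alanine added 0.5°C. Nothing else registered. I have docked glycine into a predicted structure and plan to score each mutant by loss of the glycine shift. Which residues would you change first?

Test glycine and alanine on carriers with unrelated substrates before ordering any mutants. Your map assumes recognition, yet these compounds can nonspecifically add about 0.5–1°C at just 10 mM. Repeatability, two similar hits and an otherwise blank screen cannot exclude that, and docking will produce a pose regardless.

1. Run your wild type beside the dicarboxylate, oxoglutarate and phosphate carriers in matched buffer, detergent and lipid, with each compound at 0, 10 and 50 mM.
2. Subtract each protein's additive-free melting temperature, take errors from independent preparations, and compare proteins at each dose. Few carriers have been examined for this effect, so you need your own measure of it.
3. If the shifts are comparable, shelve the mutants and expand the screen. You would have no demonstrated pocket signal for a mutation to remove.
4. If yours clearly exceeds the others, check transport in liposomes. Then start with conserved residues facing the central cavity, confirm that the mutants fold, and score them by uptake.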